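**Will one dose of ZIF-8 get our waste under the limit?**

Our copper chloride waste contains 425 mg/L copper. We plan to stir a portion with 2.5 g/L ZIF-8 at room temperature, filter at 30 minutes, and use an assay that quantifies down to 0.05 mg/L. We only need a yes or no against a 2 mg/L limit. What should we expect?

**Best answer**

Sensitivity is no obstacle, as your assay reaches fortyfold below the limit. You are, though, taking an early look at an unstable solid, and such materials can hand back part of their catch. ZIF-8 can return a fifth or more of its copper, probably through weak binding and structural breakdown. Reports vary, so anyone quoting an equilibrium capacity should check it with a 24-hour time course.

For that to mislead you, however, the early sample would have to pass. Your limit demands over 99.5% removal, and this dose removes around 90% at its best. Later release would only turn a failure into a worse one.

Expect tens of mg/L to remain, and the answer to be no. Run the single 30-minute test as planned, and record the result with its dose and contact time.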